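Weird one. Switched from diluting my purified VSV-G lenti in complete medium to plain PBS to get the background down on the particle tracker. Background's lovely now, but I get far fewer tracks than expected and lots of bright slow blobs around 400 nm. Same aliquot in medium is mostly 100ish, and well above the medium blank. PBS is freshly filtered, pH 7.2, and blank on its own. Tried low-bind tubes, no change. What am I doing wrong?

Most likely your virus is aggregated in plain PBS. Purified VSV-G vector can stick to itself even in neutral, calcium-free buffer, and the serum in complete medium disperses it. Your stock is probably already clustered, and dilution alone won't undo that. Clumping explains both symptoms, since one 400 nm blob can contain dozens of virions. The clean blank and the low-bind result argue against dirty buffer or tube losses.

I'd work through it in this order:

1. Put some serum back. Try 1, 2, 5 and 10% EV-depleted serum in PBS and use the lowest that works. Serum per virion is what counts, so dilute vector needs less. For lower background, try 0.1% BSA, passed through a 0.1 µm filter (or 0.02 µm if the blank is noisy), or protein-free 0.001 to 0.01% poloxamer 188, though neither is sure to replace serum. Avoid Tween and Triton, which can damage the envelope.

2. Keep the timing consistent. Have the additive there before the virus goes in, mix by gentle pipetting, and measure after the same interval each time.

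3. Consider the phosphate. If your stock carries appreciable calcium, it can form calcium phosphate particles that neither solution shows alone. Dilute virus-free stock buffer into PBS to check, and if blobs appear, switch to 20 mM HEPES with 150 mM NaCl at pH 7.2.

4. Hold the camera level and detection threshold constant. Adjusting to bright blobs hides dim single virions and exaggerates the drop in count.

The quickest test is to dilute one aliquot equally into PBS, your candidate diluents, and medium, then read each immediately and at 30 minutes against its own blank. Also add serum to the clumped PBS sample. Fewer blobs and more 100 nm tracks after blank subtraction point to reversible aggregation. If a candidate restores the 100 nm peak and roughly the blank-subtracted count you get in medium, you have your diluent.

Failing that, use medium with EV-depleted serum, or go back to complete medium and subtract the blank, since your signal is well above it. Keep it fresh and below pH 7.4, because serum and calcium can form aggregates as medium turns alkaline in air. Don't filter out the blobs, because you'd be discarding the virus you want to count.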